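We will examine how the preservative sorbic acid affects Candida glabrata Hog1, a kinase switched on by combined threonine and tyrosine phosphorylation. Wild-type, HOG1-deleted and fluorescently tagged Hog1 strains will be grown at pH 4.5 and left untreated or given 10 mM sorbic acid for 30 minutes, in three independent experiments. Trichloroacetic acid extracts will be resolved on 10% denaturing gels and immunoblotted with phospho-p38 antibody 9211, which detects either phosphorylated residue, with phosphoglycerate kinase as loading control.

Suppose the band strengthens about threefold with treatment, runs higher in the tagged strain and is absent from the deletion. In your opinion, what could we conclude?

An antibody raised against mammalian phospho-p38 relies on conservation of the TGY activation loop, which Hog1 shares. Loss of the band in the deletion and its shift with the tag establish its identity. Trichloroacetic acid extraction also suits this yeast, stopping kinases and phosphatases quickly.

The antibody could report singly phosphorylated Hog1, which has little activity. For that to overturn the reading, most of the increase would have to be singly phosphorylated. This is unlikely because the upstream kinase Pbs2 modifies both residues, and nothing here suggests that those steps are uncoupled.

Phosphoglycerate kinase controls for loading but not for Hog1 abundance. However, Hog1 would need to roughly triple within 30 minutes of a growth-inhibiting stress, which is implausible for a kinase regulated mainly by phosphorylation. Probing the tag would check this easily.

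The result would show that 10 mM sorbic acid at pH 4.5 raises Hog1 activation-loop phosphorylation, by about threefold in signal at 30 minutes, and is good evidence of HOG pathway activation. It would not mean that catalytic activity rose exactly threefold or that Hog1 is required for sorbate tolerance.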